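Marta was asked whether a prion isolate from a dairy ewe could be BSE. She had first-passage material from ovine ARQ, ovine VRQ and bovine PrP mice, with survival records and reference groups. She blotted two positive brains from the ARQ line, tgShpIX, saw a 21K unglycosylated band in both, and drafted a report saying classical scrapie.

Those brains cannot exclude BSE. The recipient helps determine band size, and even reference goat BSE gives 21K in a minority of tgShpIX mice. Uniform 19K in another line with identical PrP would not change that.

Marta should type every positive brain and compare the hosts. For each line, she should multiply the fraction positive by a score for the positives' mean survival: 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundred-day intervals, and 0.17 from day 600. Negatives lost before day 100 are omitted.

A lower product in VRQ mice than in both other lines suggests BSE. Mostly diglycosylated 19K in bovine PrP mice supports that reading, whereas scrapie-derived 19K is much less glycosylated. She can exclude BSE only if the profile and blots both support scrapie. Conflict or poor transmission everywhere is inconclusive.

This pattern rests on one goat BSE isolate, so she should confirm that her references show it before applying it to a sheep. Low titre can distort it, and mixtures are untested.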